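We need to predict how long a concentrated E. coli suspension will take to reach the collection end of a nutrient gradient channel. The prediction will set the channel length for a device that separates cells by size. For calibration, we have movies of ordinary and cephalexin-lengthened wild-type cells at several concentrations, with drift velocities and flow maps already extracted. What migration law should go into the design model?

The usual approach fits drift against density for each length and assigns the difference to geometry. Its flaw is that cephalexin can also greatly increase clumping through Antigen 43. The fitted law could then describe adhesion, and fail for cells that are long for other reasons.

Consider how drift arises. A cell swimming at v₀ experiences concentration changes proportional to v₀, and converts the resulting bias into movement at v₀. In a fixed, shallow gradient, with motile fraction m, population drift is therefore

u = m v₀² χ₀ R.

Here χ₀ is the dilute coefficient, and R contains the effects of neighbors. Both flow and sticking enter R, so dividing by dilute data cannot separate them. Since the bias from sticking is unknown, it must be removed experimentally.

1. Test both preparations for settling or clumps at the greatest density and residence time, however well single cells swim.
2. Where Antigen 43 is responsible, recalibrate both lengths in Δflu, which lacks it. Require parental flow and chemotaxis without drug, and dispersed, normal swimmers with it.
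3. Cover volume fractions of roughly 0.0005–0.1 and several depths, recording local density and a dye profile of the gradient.
4. Measure m and v₀ throughout, using only low-q plateau speeds for long cells in differential dynamic microscopy. Obtain χ₀ from dilute samples, then R = u/(m v₀² χ₀).
5. Fourier transform flow maps of area A to get E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩). Its dense-sample peak q* gives vortex size π/q* and amplitude E(q*) − E_dilute(q*).
6. Plot R against amplitude, sharing one fit if the lengths overlap.
7. Estimate travel time over distance L as L/u, updating u wherever density or gradient changes.

Do not build in stronger flow for longer cells. Limited evidence favors weaker or equal flow at matched volume fraction, so test the prediction in a prototype.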